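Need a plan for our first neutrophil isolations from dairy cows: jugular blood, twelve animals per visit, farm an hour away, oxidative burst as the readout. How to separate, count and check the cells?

I'd use centrifugation followed by hypotonic lysis, which handles twelve samples easily. Skip dextran, because bovine red cells sediment poorly. Rehearse on two or three cows first.

1. Collect 30 to 40 mL per cow into ACD, plus an EDTA tube for a differential. Transport at room temperature and aim to start within two to three hours.
2. Spin at 1,000 g for 20 minutes with the brake off. Discard the plasma, buffy coat and top third to half of the red layer. Most neutrophils are in what remains.
3. Add two volumes of cold sterile water, mix for 30 to 45 seconds, then restore isotonicity with one volume of 2.7% buffered saline. Lyse only a few tubes at once to keep the timing exact.
4. Spin at 400 g for 5 to 10 minutes, repeat the lysis if still red, and wash twice in calcium- and magnesium-free HBSS. Use polypropylene and low-endotoxin reagents to limit priming.
5. Count in a haemocytometer with trypan blue. Expect roughly 1 million cells per mL of blood, varying widely, and aim for 95% viability.
6. Score 200 cells on a stained cytospin, aiming for 90% neutrophils. Record eosinophils, which copurify and have their own burst. Don't rely on an analyser differential for isolated cells.
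7. Resuspend at 2 million per mL in HBSS with calcium and magnesium. Load with 1 to 5 µM dihydrorhodamine 123 for 10 minutes at 37°C, stimulate with 100 nM PMA for 15 to 30 minutes, and read by flow alongside each cow's unstimulated control. Avoid fMLP, as bovine neutrophils don't respond to it.

If mononuclear cells persist, spin diluted blood over Ficoll and lyse the pellet. Without a cytometer, use luminol chemiluminescence with opsonised zymosan. If twelve preps prove too slow, whole blood dihydrorhodamine avoids isolation altogether.

Balance treatment groups across visits and processing order, and record days in milk, since burst often dips around calving.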